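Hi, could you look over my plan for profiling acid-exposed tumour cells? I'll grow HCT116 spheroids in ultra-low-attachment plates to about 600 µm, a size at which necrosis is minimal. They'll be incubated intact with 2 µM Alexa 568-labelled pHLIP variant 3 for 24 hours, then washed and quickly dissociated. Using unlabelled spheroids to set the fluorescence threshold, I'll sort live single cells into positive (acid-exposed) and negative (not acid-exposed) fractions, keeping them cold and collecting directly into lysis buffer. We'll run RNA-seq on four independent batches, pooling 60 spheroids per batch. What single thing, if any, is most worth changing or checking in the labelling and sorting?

Let's ask what, besides acidity, could put a cell in one tube or the other. Dead cells take up probe, but we have little necrosis and a live gate. Dissociation can induce stress genes, but it is quick, and both fractions go through it together before cold collection. Four independent batches give us reasonable replication.

Could the probe miss the core? For a peptide of about 4 kDa, guessing a tissue diffusion coefficient of 10⁻⁷ cm²/s, we cover 300 µm in a few hours. Binding will slow that, but 24 hours gives us some margin. Acidic cells should also keep much of their label after washing, since some will have been internalised by then.

That long incubation raises a problem with our threshold, though. The reference spheroids have never seen probe, while every accessible cell in the sample has spent a day in it. At neutral pH, pHLIP still associates with membrane surfaces, and cells can endocytose both bound and dissolved peptide. Washing won't remove that internal pool, and Alexa 568 stays bright in endosomes. Our gate therefore separates probe uptake from autofluorescence, and a cell needn't have experienced extracellular acid to cross it.

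This error is unlikely to be random. Rim cells are the least acidic, but they meet the full probe concentration for longest. We could fill the positive tube with proliferating outer cells and leave a small, poorly labelled remainder as our negatives. RNA-seq would then give convincing, reproducible differences that we would wrongly attribute to acid.

The main risk is calling non-acidic cells positive, so the one thing we should change is the gating reference. Let's use small HCT116 spheroids, too small to develop much of a gradient, held in well-buffered medium at pH 7.4 and labelled, washed and dissociated identically. We set the positive gate above that population, and proceed to sequencing only if the large spheroids contain cells clearly brighter than it.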